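Protein that survives in frog egg extract is easily read as inherently stable. Yet the blood-cell lysate used to make it can add phosphates, hastening its conversion to a protected form, so too little appears degradable.

Similarly, a crystal meant to show a phosphorylated peptide in a protein's groove can show its linker instead, probably because the enzyme supplied phosphorylates that too. Both preparations appear to do unrequested chemistry.

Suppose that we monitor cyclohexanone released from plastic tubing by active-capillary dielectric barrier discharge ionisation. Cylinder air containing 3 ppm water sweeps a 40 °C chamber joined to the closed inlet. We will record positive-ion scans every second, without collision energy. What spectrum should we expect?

Here too, a reactive step precedes identification, and such steps can turn the expected form into others.

- Lysate or added enzyme: the discharge.
- Intended form: protonated cyclohexanone, MH⁺, at m/z 99.
- Unplanned forms: possible fragments, which would make emission look low and chemically varied.

The direction is a particular fact about this source. In very dry air, it can still transfer protons rather than mainly forming NO⁺ adducts, using an m/z 29 ion, probably N₂H⁺. Enough energy is released to fragment small open-chain ketones almost completely, so full scans resemble collision spectra of MH⁺.

For a ring ketone this remains a suspicion. Look for 29 in a blank scanned from m/z 10, and run pure cyclohexanone. Then bubble three quarters of the flow through pure water, wait at least eight minutes and repeat. If 99 grows as the smaller ions fade, measure emission at that fixed humidity.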